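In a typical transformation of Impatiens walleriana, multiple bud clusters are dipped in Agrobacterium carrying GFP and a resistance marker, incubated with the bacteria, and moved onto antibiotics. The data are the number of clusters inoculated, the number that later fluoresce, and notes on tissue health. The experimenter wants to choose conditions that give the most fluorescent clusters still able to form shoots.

A useful cluster must both receive DNA and survive. For a co-culture lasting t days, write the yield as Y(t) = D(t) × S(t), where D is the fraction that acquires and expresses the gene and S is the share of those remaining healthy.

Ordinarily, overgrowth drives S down quickly, which explains the convention of stopping at two or three days. In these buds, however, D is then close to zero. It stays low through day five and becomes useful at six or seven. Perfect survival cannot rescue a product whose other factor is negligible.

We therefore need to keep S high while waiting. Restricting water does this for up to ten days, but dryness with an early transfer wastes the protection.

It follows that clusters should spend six days on barely damp, agar-free filter paper before selection. Use about 40 µL of inoculation medium per 100 mm dish, at 24°C in darkness.

The delay in D is unexplained and sparsely documented. For new material, estimate Y at three, five, six, seven and nine days, and take the earliest point near the maximum.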